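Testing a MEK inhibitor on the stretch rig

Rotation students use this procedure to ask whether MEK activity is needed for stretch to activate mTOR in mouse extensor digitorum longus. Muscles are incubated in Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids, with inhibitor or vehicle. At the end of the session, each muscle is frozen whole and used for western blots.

1. Prepare the usual buffer. It can obscure a stretch-induced rise in protein synthesis, so incorporation experiments call for high-glucose DMEM. Here the only readout is phosphorylation, for which supplemented buffer is adequate.
2. Set muscles to optimal length, near 13.5 mN passive tension, so that all start alike. Keep them at 37 °C with 95% O₂/5% CO₂.
3. Allow 30 minutes for equilibration, and refresh the bath at 30-minute intervals to keep its composition steady.
4. Deliver 15% intermittent stretch over 90 minutes. Include resting muscles for both vehicle and inhibitor, because MEK inhibition lowers basal p70S6K phosphorylation.
5. Blot for p70S6K Thr389 and 4E-BP1 Ser64, verifying mTOR dependence with 150 nM rapamycin. Avoid relying on S6 phosphorylation or p70S6K Thr421/Ser424, which respond to stretch despite rapamycin.
6. Show total 4E-BP1 on its own, as its loss can exaggerate normalized values.
7. Judge each stretched group against its matching resting group, and report the outcome as a finding about signaling.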